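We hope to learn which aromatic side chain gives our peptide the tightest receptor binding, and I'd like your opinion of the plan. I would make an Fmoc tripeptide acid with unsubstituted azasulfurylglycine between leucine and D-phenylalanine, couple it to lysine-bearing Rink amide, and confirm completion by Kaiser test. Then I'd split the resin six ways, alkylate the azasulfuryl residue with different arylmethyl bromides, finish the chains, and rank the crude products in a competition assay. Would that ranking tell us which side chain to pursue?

A competition curve reflects whatever peptides are in the well, so your ranking depends on what the shared coupling puts on the resin. A tripeptide acid with unsubstituted central azasulfurylglycine can attach mainly its N-terminal residue and still give a negative Kaiser test. All six samples could then largely lack the residue you meant to vary.

The evidence is narrow, covering a fragment with alanine and D-phenylalanine neighbors on your type of resin. With leucine it is a risk rather than an established outcome, but I would protect by default, since an extra step costs less than a lost building block.

First, make the tripeptide as a tert-butyl ester with N-terminal Alloc. The crucial step is to put Fmoc on the sulfonyl-bound hydrazide nitrogen. Stir with 1.3 equivalents of Fmoc-OSu and 1.5 equivalents of sodium carbonate in aqueous dioxane, for an hour at 0 °C and then 18 hours at room temperature. Make enough to spare roughly a third, and plan on two columns.

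Next, expose the ester to 1:1 TFA/dichloromethane for 1.5 hours. Couple the resulting acid with diisopropylcarbodiimide and HOBt, all at 1.25 equivalents, for 18 hours in DMF. Cap, and verify intact incorporation by LC-MS before splitting.

Uncover the nitrogen with 20% piperidine, twice for 30 minutes. Give each DMF-swollen portion 3 equivalents of its bromide and 3 equivalents of 40% aqueous tetraethylammonium hydroxide for 18 hours. Take off Alloc with two 2-hour treatments of Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents), wash with 0.5% sodium diethyldithiocarbamate, and finish the chains.

Plan for only about half to three-quarters monoalkylation, usually accompanied by some dialkylation, so crude samples could differ in composition as well as affinity. Purify each analog, confirm its mass, and rank only those verified compounds.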